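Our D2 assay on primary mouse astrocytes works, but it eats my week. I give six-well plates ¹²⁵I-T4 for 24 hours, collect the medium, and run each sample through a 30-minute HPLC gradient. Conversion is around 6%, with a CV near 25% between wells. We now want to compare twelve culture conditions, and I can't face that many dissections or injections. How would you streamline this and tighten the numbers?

I'd replace routine HPLC with a radioiodide release assay in 24-well plates. With outer-ring-labeled T4, D2 produces equal counts of iodide and T3, so you can read a whole experiment on the gamma counter in an afternoon.

Pool cortices from one litter, expand in flasks, and replate at about 50,000 to 100,000 cells per well, freezing any surplus. Twelve conditions in triplicate then need little more growth area than one six-well plate. Repeat with three independent preparations, since those are your biological replicates.

Clean the tracer on Sephadex LH-20 on the day, because contaminating iodide could swamp 6% conversion. Add about 100,000 cpm in 300 µl per well from a master mix. After 24 hours, mix 200 µl of medium with 100 µl of serum and 150 µl of cold 50% TCA, spin, and count a fixed portion of the supernatant. Subtract cell-free blanks for each medium, correct for the volume sampled, and normalize to protein. Double the iodide fraction for absolute T4 conversion, since only half the deiodinations release the label. If blanks stay high, pass the supernatant through Dowex 50W in 10% acetic acid.

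Pooling and normalizing should help the CV, and 10 to 15% is a reasonable target. Fill edge wells with PBS to limit evaporation, and match serum or albumin during labeling, because binding determines free T4. Consistent selenium, around 30 to 100 nM selenite, also helps.

Before switching, run about six samples by both methods to confirm that iodide tracks T3, and check linearity at 6, 12 and 24 hours. Include 10 µM forskolin as a positive control and iopanoic acid as an inhibited control.

If your conditions alter hormone binding, uptake or D3, assay sonicates instead, using 1 nM T4, 20 mM DTT and 1 mM PTU for one to two hours at 37°C, with 100 nM T4 blanks. That measures enzyme capacity rather than intact-cell conversion, but lets you freeze pellets and run everything together.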